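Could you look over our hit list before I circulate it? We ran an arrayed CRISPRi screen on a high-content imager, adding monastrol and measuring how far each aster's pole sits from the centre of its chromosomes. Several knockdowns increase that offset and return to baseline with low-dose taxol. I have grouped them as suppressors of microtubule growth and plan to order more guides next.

Rename that group "involved in spindle microtubule dynamics, direction undetermined". Your offset measures aster asymmetry, which can also appear, and respond to taxol, when an assembly promoter is lost. More guides would support specificity while leaving proteins with opposite roles in one group.

Spend your next plates on regrowth. Put knockdown and control cells on ice for an hour, add warm medium, and fix at intervals. Collect z-stacks and measure prometaphase spindle volume. Fix one plate without warming, because leftover polymer can give cells a head start. Hits that recover slowly are candidate assembly promoters.

Then purify your priority hits. Mix 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, choosing a concentration where buffer and BSA controls stay flat. Read absorbance at 340 nm and inspect the products for filaments. To find inhibitors, raise tubulin until controls assemble. Label each hit only when both approaches agree.

This warning has a narrow basis and reports from other labs are mixed, so test its relevance by measuring mitotic EB3 speeds for a few hits.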